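Dear colleague,

Glance at thin sections of a gerbil cochlea, and you might decide that a gene delivered with a "neuronal" promoter had stayed in neurons. Those sections contain few inner hair cells, most of which can be labelled too, possibly owing to the high local dose. A marker looks exclusive when its other bearers go unexamined.

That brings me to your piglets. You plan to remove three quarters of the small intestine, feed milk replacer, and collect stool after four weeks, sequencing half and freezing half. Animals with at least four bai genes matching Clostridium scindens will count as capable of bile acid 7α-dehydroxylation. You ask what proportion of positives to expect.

You too would be trusting markers among inhabitants whom nobody has checked. Your four genes are the promoter, producers are the neurons, and bacteria with kindred enzymes may be the hair cells. I suspect that nearly every piglet will pass, and that you could wrongly conclude that the pathway survives surgery.

My reason is that people with short bowel syndrome can have baiA, baiB, baiCD, baiF and baiH in stool containing almost no secondary bile acids. Pigs may differ, so tabulate the genes separately and measure bile acids in the frozen halves.

Make baiE your working criterion, and see whether it matches the chemistry. Take encouragement from baiG or baiI, but don't reject an animal for lacking them. Before trusting a negative, add references from other producers, especially uncultured Oscillospiraceae. Please resist just easing the identity cutoff, since distant relatives of baiE occur without a complete operon.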